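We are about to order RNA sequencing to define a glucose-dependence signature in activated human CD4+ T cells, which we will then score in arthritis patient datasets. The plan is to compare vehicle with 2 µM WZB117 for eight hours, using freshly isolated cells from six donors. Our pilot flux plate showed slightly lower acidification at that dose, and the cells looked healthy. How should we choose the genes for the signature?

Establish that your treatment spares respiration before you sequence anything. WZB117 can lower oxygen consumption in these cells at 1 µM, while complete glycolytic inhibition takes close to 100 µM. At 2 µM, you could select genes responding to impaired respiration and mislabel them in every patient dataset. Laboratories have had differing results, so verify this locally.

Run vehicle alongside 1, 2, 5, 12.5, 25, 50 and 100 µM in medium that contains glutamine and lacks glucose. Measure oxygen consumption at baseline and for 25 minutes after dosing, when there is no glucose uptake to block. Then supply 1 g/L glucose, measure the acidification increase, and confirm its source with 4.5 g/L 2-deoxyglucose.

Sequence drug-treated cells only if some dose largely eliminates that increase with respiration and viability inside the control range, and remains selective under your eight-hour conditions.

Most likely none will. Sequence glucose-fed, glucose-deprived and refed cells instead, and choose genes that change on deprivation and recover on refeeding consistently across donors.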